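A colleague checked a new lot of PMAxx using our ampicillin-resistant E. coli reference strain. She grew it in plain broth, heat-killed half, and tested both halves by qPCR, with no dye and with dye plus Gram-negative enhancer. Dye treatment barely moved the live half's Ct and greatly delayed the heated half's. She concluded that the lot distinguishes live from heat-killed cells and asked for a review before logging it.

Her conclusion stands. The enhancer becomes a concern when cells have been exposed to ampicillin, because even resistant ones may then admit dye and appear dead. That situation requires drug-exposed resistant and susceptible controls. Her strain carries ampicillin resistance, but it grew in plain broth and received no antibiotic. Drug-free cells tolerate the enhancer, so live and heat-killed samples are the right comparison. She should calculate ΔCt as Ct with dye minus Ct without dye for each half, record the small live and large killed values, and log the lot as passing.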